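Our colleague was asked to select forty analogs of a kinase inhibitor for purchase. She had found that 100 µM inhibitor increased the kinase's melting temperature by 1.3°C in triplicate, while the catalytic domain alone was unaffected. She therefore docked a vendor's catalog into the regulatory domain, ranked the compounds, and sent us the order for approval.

Small shifts like hers can arise when molecules cling loosely to a greasy patch on a folded protein. Deleting the patch deletes the shift, reproducibly, even for an ordinary detergent. Her ranking therefore assumes a pocket that she has not demonstrated, and the order should wait.

She should repeat the melts on both constructs with the detergent CHAPS at 100 µM, alongside inhibitor, vehicle, and a known ligand, all in identical buffer and DMSO. Laboratories see differing detergent effects, including destabilization, so she must check the sign and magnitude for this kinase. Should CHAPS mimic the inhibitor, the deletion leaves the site unresolved.

She also needs a surface plasmon resonance titration, in twofold steps down from roughly 200 µM as solubility allows, with the known ligand as a positive control. Docking becomes reasonable if the response plateaus at a plausible stoichiometry and the constructs agree. A detergent-like pattern without a plateau would leave her no evidence of a specific site in that range, although the compound could still inhibit the kinase.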